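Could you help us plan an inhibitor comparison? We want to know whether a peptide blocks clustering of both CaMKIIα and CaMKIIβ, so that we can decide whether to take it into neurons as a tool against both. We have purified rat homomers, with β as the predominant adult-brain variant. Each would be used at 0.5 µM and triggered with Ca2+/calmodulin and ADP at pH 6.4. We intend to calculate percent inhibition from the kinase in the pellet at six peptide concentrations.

Measure the β inhibition curve at 100,000 × g, with non-induced controls in the same run. Percent inhibition depends on having an induced signal to inhibit. At 16,000 × g, α provides one, but the β pellet barely rises with induction. You would be dividing by almost nothing, and might call the peptide α-selective or decide that β has no clustering to block. At 100,000 × g, β shows a clear increase, though still less than α.

1. Pre-clear both stocks at 100,000 × g for 45 min at 4 °C.
2. Dilute each to 0.5 µM in 25 mM PIPES pH 6.4 with 20 mM KCl, 10 mM MgCl2, 0.5 mM dithiothreitol, 0.1 mg/mL BSA and 0.1% Tween 20. Add peptide or vehicle.
3. Add 2 mM CaCl2, 1 µM calmodulin and 1 mM ADP, and leave for 5 min at room temperature.
4. For each dose, make non-induced partners that lack those three additions and contain 50 mM EGTA. Use both pH 7.4 and pH 6.4, the latter to account for acidity alone.
5. Centrifuge both isoforms and all controls at 100,000 × g for 30 min at 4 °C. Run a parallel vehicle set at 16,000 × g to connect the results with the usual α assay.
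6. Immunoblot both fractions and calculate pellet/(pellet + supernatant), correcting for loading. Subtract the matching pH 6.4 control to obtain the induced increase, D.
7. Calculate percent inhibition as 100 × (1 − D with peptide/D with vehicle), using values from a single force.

Some of the extra high-speed pellet might be free holoenzyme that sediments more readily after induction, so label the curves as inhibition of induced pelleting. Take the peptide into neurons as a candidate against both isoforms if it lowers D for both at 100,000 × g.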